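When you measure surface ADAM10 by flow cytometry or microscopy, apoptosis can erase staining by antibody clone 11G2. In staurosporine-treated CEM cells, a human T-leukemia line, nearly all apoptotic cells become 11G2-negative within about three hours, while non-apoptotic cells still stain. ADAM10-dependent shedding of CD43 rises over the same period. Reading the stain as abundance could therefore lead you to report protein loss that you have not demonstrated, or to dismiss the enzyme responsible for the shedding.

Metalloprotease cleavage of ADAM10 is not the cause, and neither GM6001 nor marimastat preserves staining. The antibody binds the disintegrin domain, and one possible explanation is that exposed phosphatidylserine draws this domain against the membrane, hiding the epitope. Alternatively, ADAM10 could cleave CD43 early and then leave the surface through vesicle release or internalization. On its own, 11G2 cannot distinguish hidden from absent protein, so describe the result as loss of 11G2 staining.

Ordinary 11G2 staining remains suitable for healthy cells that are negative for both annexin V and active caspase-3. Gate on these markers, because viability dye alone misses early apoptosis. Take this cheap precaution in other cell types too. You can also still measure activity as substrate release blocked by the ADAM10 inhibitor GI254023X, although activity does not measure abundance.

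If you need to measure apoptotic cells themselves, expect the loss in staurosporine-treated CEM cells. With other cells, other inducers or phosphatidylserine exposure without apoptosis, first compare 11G2 staining between annexin V-positive and annexin V-negative cells that exclude viability dye. If staining holds, keep using it.

Where staining falls, stain a parallel aliquot with a knockout-validated antibody against an extracellular epitope outside the disintegrin domain. Apply both antibodies to intact cells before any fixation or permeabilization. For each antibody, calculate (apoptotic signal − apoptotic background) / (live signal − live background). No replacement is established for apoptotic cells, so let this comparison guide you. If only the 11G2 ratio falls, masking is supported, and the second antibody is the first replacement to try. If both fall, suspect real loss, but confirm it because both epitopes could be hidden. To do so, try sorting intact cells by annexin V, surface-biotinylating equal numbers on ice, capturing with streptavidin and immunoblotting for mature ADAM10.

Before concluding that apoptotic cells have lost surface ADAM10, measure it by a method that does not depend on the 11G2 epitope.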